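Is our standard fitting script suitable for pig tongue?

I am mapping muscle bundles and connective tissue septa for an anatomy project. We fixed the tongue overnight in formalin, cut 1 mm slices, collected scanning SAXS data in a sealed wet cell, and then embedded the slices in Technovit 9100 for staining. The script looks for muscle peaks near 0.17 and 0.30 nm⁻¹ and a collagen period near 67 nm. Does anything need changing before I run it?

A hasty adjustment for the resin would move your windows off the real muscle peaks and throw away a usable collagen map. When formalin-fixed muscle is measured after embedding in Technovit 9100, the collagen reflections can be missing altogether, and the two muscle reflections lie about 1.4 times further out in q. However, you recorded your patterns before embedding. At that point the slices were simply fixed and wet, so both structures should be close to native and your script's settings are appropriate.

1. Compare with unprocessed tongue from the same source if you have it. Even fresh muscle sometimes lacks lattice peaks, so this shows what the material can give.
2. Find the local fibre direction. Tongue bundles run several ways, so sum equatorial sectors within individual bundles.
3. Refine your starting values of 0.17 and 0.30 nm⁻¹ on those sums, without rescaling them.
4. Fit two Gaussians and a background at each pixel, leaving room for the positions and widths to vary. Convert the centres to spacings with d = 2π/q.
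5. Verify that the second position is about √3 times the first, and that both reflections lie at right angles to the fibres.
6. Sum profiles along the collagen direction in the septa and locate the orders at q = 2πn/D. Fit the fifth and sixth, near 0.47 and 0.56 nm⁻¹, since the third can overlap a muscle peak. An unusually strong sixth relative to the fifth would suggest that a slice had dried.
7. Map the muscle and collagen peak areas, and describe the spacings as those of wet, formalin-fixed tissue.

The later embedding may shrink the slices, so allow for that when overlaying the stained images. It has no bearing on the peak positions you have already recorded.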